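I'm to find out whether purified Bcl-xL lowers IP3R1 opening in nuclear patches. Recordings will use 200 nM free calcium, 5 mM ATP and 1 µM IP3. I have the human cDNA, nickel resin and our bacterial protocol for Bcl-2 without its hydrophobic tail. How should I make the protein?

The obvious worry is that strong stimulation will mask inhibition, but 1 µM IP3 is submaximal here.

Copying that protocol, though, would separate a protein from its usual neighbours, and neighbours often provide the contacts or shape that an interaction needs. I remember that a nanobody can recognise two histones together yet ignore each alone. Bcl-xL's neighbour is the membrane, reached through its tail, so by deleting that I could reject a real regulator.

The mechanism is unsettled, but purified Bcl-xL does need its anchor for this inhibition, even though Bcl-2 manages without. I'll therefore express residues 1–233 with an N-terminal His6 tag, and check the intact mass, since nickel will capture clipped protein too. Good folding won't prove activity, so I'll also require that tens of nanomolar suppress Bax-driven dye release from liposomes. Then I'll patch at 0.1, 0.3 and 1 µM.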